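Dear colleague,

Seeing deep, crisp microchannels in a freshly cast polymer and cellulose film, you might declare the device a success. But the film softens in water, and soaking and heat sealing can remove half the depth or more. Only a section cut after bonding shows what remains.

A mitochondrial blot can flatter too. In cells with defective mitochondrial ribosomes, the subunit used to represent respiratory complex IV can look normal, possibly because it turns over slowly, while enzyme activity is low. Both inspections stop short of the thing that has to work.

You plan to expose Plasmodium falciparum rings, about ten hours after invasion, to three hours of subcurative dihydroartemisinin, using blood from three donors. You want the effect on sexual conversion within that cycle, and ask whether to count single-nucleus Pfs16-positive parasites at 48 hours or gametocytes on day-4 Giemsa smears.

Pfs16 is your unsealed channel, or your lone subunit. On the limited evidence available, this pulse can increase positivity without detectably increasing developing gametocytes, making a null result look like induction. Requiring one nucleus may not save you, since stalled asexual parasites can have just one.

Please use the smears. Add N-acetylglucosamine after washout on day 0, measure parasitaemia in each arm on day 1 before rupture, and accept only D-shaped or elongated forms on day 4. Divide that gametocytaemia by day-1 parasitaemia and multiply by 100. Check later for stragglers, and if Pfs16 alone rises, write that conversion was not demonstrated.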